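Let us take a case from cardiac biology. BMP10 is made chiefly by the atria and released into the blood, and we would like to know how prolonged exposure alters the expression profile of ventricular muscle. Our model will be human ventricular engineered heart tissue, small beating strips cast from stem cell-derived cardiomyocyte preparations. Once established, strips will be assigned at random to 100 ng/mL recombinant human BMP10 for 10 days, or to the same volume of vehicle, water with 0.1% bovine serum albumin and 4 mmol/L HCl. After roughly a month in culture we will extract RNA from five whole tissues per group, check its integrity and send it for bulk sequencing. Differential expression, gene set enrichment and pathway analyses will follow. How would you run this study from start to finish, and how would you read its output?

Let's draw the strip first: mostly cardiomyocytes, with a minority of stromal cells. Bulk RNA averages them, so could ten days of BMP10 change the mixture and mimic regulation? Suppose stromal RNA rose from 5% to 10%. Stromal markers would double, but myocyte transcripts would fall only about 5%. A shift could therefore colour a collagen signature, but could hardly produce severalfold changes in genes that myocytes express well. With randomized, established strips whose myocytes divide little, wholesale remodelling is unlikely. We would recognize a smaller shift by whole panels of lineage markers moving together.

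We might also wonder about the acid vehicle. At a typical dilution of roughly 1:1,000, it adds 4 µmol/L HCl to medium buffered in the millimolar range, and both groups receive it, so we can dismiss that.

We can therefore run the study as planned. We cast strips from a preparation of measured purity, randomize once beating is stable, and renew BMP10 or vehicle at every feed for ten days, recording force and rate. We harvest all strips at the same age and interval after feeding, keeping spares for histology. We extract RNA, confirm integrity, prepare libraries together and sequence roughly 30 million reads each. After inspecting sample clustering, we test counts with DESeq2 at a 5% false discovery rate and run enrichment on the full ranked list.

In reading the output, we first expect induction of BMP targets such as ID1, ID2, ID3, SMAD6 and SMAD7, with enrichment of BMP/SMAD signalling. A TGF-beta pathway label may simply reflect those shared genes. We then examine contractile, ion-handling, developmental and stress genes alongside the force data. We report the differences as the ventricular tissue's response to sustained BMP10 at this dose, including secondary effects, and use staining or single-nucleus sequencing only where we want to assign a change to a particular cell type.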